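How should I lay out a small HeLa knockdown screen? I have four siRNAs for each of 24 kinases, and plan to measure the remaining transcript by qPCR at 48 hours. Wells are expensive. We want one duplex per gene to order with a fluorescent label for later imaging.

Best answer: Several reagents per target and a tight budget usually raise the question of mixing them. When separate readings would only be averaged, a mixture may deliver as good a score, probably because it dilutes each component's side effects. For ranking genes, duplicate pools of four siRNAs can match singles in a quarter of the wells, freeing the rest for new sequences. Labs differ on this, so anyone ranking genes should compare formats on a subset.

But you are choosing a duplex. Pools might score your genes perfectly well and still couldn't tell you which of the four to order, since one strong duplex and four moderate ones could give the same reading.

Give every siRNA its own well at the same concentration, say 20 nM. Run two independent transfections with your usual controls, and pick each gene's duplex from the individual results.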